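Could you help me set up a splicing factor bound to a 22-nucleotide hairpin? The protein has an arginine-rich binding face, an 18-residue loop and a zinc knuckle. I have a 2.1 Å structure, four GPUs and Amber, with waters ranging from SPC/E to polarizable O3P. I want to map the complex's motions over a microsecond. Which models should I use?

You want to measure motion in a structure that is only weakly held in places. Such regions stay organized when their attraction to the rest of the molecule narrowly beats their attraction to the solvent. A model that tips this contest can pull them apart, and the output will still look like motion.

Your loop, termini and zinc site are the exposed places. O3P is tempting for so charged an interface, but any unraveling would enter your map as flexibility that the protein may not have.

Paired with ff19SB/OL3, O3P can disorganize an RNA-bound protein within hundreds of nanoseconds, probably through such an imbalance, although that explanation is untested. Use fixed-charge water, and run both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. You need the second because OPC, which keeps some complexes intact for 500 ns, can disrupt an interface or an intricate RNA fold over microseconds.

Bond or restrain the zinc, add at least 10 Å of padding and 0.15 M salt with matching ion parameters, and release the equilibration restraints in stages. Run about four 500 ns replicas per model before extending, following interface and RNA tertiary contacts throughout. Calculate protein and RNA RMSD separately, and view every unusually mobile region for damage before putting it on your map.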